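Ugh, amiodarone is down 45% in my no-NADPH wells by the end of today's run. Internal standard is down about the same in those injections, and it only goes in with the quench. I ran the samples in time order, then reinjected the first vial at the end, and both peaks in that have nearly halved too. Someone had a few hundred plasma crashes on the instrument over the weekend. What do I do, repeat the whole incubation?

No, I wouldn't repeat it yet. This looks like the mass spectrometer losing sensitivity during the run. The internal standard never saw the incubation, and the same vial gave half the signal on reinjection, so the loss happened after the quench. Running in time order just made it look like depletion.

Replot everything as the amiodarone to internal standard area ratio. If the no-NADPH ratios stay within about 15% of time zero, the reinjected vial matches its original ratio, and your weakest peaks are still comfortably quantifiable, use the data. Check that your positive control turned over normally too. Labelled amiodarone should correct the drift well, while an unrelated internal standard deserves a confirmatory reinjection.

The likeliest cause is a dirty source after all that plasma, followed by phospholipids building up on the column and suppressing ionisation, since they elute late, as amiodarone does. To tell which, inject a fresh neat standard and compare it with its usual response. Clean the cone or curtain plate and spray tip, then inject it again. If it's still low, change the guard, wash the column with an isopropanol-rich solvent for about 30 minutes, or try a spare column. If that fails too, infuse the standard directly, as a weak signal there suggests contamination further in. Should the fresh standard look normal from the outset, suspect adsorption or precipitation in your vials, and remix them with at least 50% organic.

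Meanwhile, keep the extracts sealed, cold and dark. If the ratios drift or the late peaks are too weak, reinject them once the response is stable. You'd only need a new incubation if the extracts can't be recovered or the control ratios still fall on a clean system.

Next time, randomise the injection order, add a QC every ten or so injections, and divert the first minute to waste, so drift can't pass for metabolism.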